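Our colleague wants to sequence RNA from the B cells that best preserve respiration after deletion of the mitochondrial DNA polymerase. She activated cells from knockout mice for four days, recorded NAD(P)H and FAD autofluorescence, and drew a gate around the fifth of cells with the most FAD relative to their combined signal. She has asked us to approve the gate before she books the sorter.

Postpone sorting until the gate has been tested with oligomycin. High FAD/(NAD(P)H+FAD) could select badly impaired cells, because a lasting replication defect can hold NAD(P)H near resting levels despite activation.

Equilibrate resting and activated knockout and control aliquots for 45–60 minutes, with and without glucose. Include a small pilot collection from the gate. Measure NAD(P)H, add around 10 µM oligomycin, and reread until steady. Reject the gate if controls rise but gated cells barely move. The reversal is not seen consistently elsewhere, so also check that fraction's oxygen consumption before sequencing.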